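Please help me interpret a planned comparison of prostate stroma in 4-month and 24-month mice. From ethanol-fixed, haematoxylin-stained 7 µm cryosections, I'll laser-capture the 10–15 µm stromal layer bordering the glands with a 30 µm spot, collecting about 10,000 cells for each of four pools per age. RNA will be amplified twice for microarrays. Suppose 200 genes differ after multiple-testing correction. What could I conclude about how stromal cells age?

The sizes matter most here, because your 30 µm spot is two to three times wider than the layer you want. Centred on a 10–15 µm band, it overhangs by about 8–10 µm on each side, and only roughly 40–60% of its area lies on the target. On the gland side, that overhang covers much of an epithelial cell. Aiming outwards helps where there is free space, but closely packed glands leave little room.

The RNA mixture is likely to be worse than the areas suggest. Secretory epithelium is densely cellular and rich in RNA, whereas much of the stroma is matrix. If epithelium made up a quarter of the captured tissue and yielded roughly three times as much RNA per area, it would supply half your RNA. Collecting 10,000 cells and amplifying twice will not remove that contribution.

Nor will it necessarily cancel between ages. If the stromal layer thickens or loosens with age, the captured proportions will shift systematically. A change from 20% to 40% epithelial RNA would double epithelial transcripts without any cell changing its expression, and true epithelial ageing would appear as well. Either could account for many of 200 hits, and multiple-testing correction would not remove them. Even within pure stroma, more immune cells or a different balance of smooth muscle and fibroblasts could look like altered expression within cells.

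You could conclude that 200 genes differ with age in stroma-enriched periglandular tissue, but you could not yet attribute them to ageing of stromal cells. Use a spot of about 7.5–10 µm or UV cutting, inspect the caps, and capture adjacent epithelium separately at both ages. Compare epithelial markers such as Krt8, Krt5 and Epcam, along with stromal markers and Ptprc, across the pools. Then localise the key hits by in situ hybridisation or immunostaining with cell-type markers before calling them stromal ageing genes.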